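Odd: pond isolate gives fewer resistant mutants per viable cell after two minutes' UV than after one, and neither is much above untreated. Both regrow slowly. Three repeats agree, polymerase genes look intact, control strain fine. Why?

Most likely both exposures are past this isolate's useful dose, and your recovery time may also be too short for it. A healthy control only shows that the conditions suit the control, and an isolate can be UV sensitive even with intact polymerase genes. I would consider these causes in order.

1. The dose is too high. Mutants must survive to be counted, so heavy killing can hide induction, and repeats share the same bias. The few survivors may be cells shielded in clumps that received little UV. Try 0, 2, 5, 10, 20, 40 and 60 seconds on a dilute, well-dispersed suspension, including exposures that kill very little.
2. Mutants haven't had time to express resistance. The slower the regrowth, the more a fixed recovery period undercounts them. Recover in the dark for at least four or five doublings, and read selective plates for two extra days.
3. The isolate is only weakly UV mutable. Intact polymerase genes may be poorly induced, or may lack partners such as UmuD or ImuB.

One experiment should separate these. Run the shorter series, count survivors immediately, then plate for mutants after both your usual recovery and full regrowth. A peak at low doses indicates overdose, while a rise with longer recovery indicates delayed expression. If the shortest exposure gives the strongest response or still kills heavily, raise the lamp and go lower. Concentrate the cells if you are counting fewer than about 20 mutants per plate.

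Treat the current result as inconclusive. If everything stays flat, even at doses with good survival, try a second resistance marker and check recA and polymerase induction by RT-qPCR before calling it poorly mutable.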